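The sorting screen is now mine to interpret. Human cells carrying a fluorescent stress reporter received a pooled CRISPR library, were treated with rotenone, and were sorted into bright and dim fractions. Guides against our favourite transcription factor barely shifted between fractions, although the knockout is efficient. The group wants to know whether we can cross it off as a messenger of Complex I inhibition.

The screen asked which genes the rotenone response needs. That equals my question only if rotenone reaches the reporter through Complex I. It can also disturb microtubules, and any second route could keep cells bright after I remove the true messenger.

I will take individual knockout and control lines to the cytometer and compare rotenone with piericidin A and antimycin A over a time course, in a medium that makes them rely on respiration. Using linear fluorescence, I will divide the knockout's treated-minus-untreated difference by the control's. If only rotenone leaves a large fraction, the factor stays on our list.

The decisive control is a line lacking Complex I, kept in supportive medium, with and without rotenone. Its resting signal may be raised, so that is its baseline. Any further induction cannot come from inhibiting the missing complex. If I identify a regulator of that extra route, I will remove it and retest our factor.

I have no evidence yet of masking in these cells. Agreement among inhibitors and a silent target knockout would largely settle it.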